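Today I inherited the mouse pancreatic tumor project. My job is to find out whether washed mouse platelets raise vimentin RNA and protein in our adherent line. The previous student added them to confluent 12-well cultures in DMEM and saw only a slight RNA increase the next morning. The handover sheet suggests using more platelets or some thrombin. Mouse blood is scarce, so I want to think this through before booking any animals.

My first concern is what the platelets land in. They leave a citrate buffer and meet about 1.8 mM calcium, which may set them off before they touch a tumor cell. Extra platelets would face the same conditions, and thrombin would bypass the tumor-triggered activation I care about. I should try binding most of that calcium first, even before dropping serum.

The amount matters most. About 2 mM EGTA should suit DMEM, but going past 3 mM could wipe out nearly the whole response, so I need closely spaced doses.

1. I will keep washed platelets at room temperature, at 2–4 × 10⁸/mL, in PBS containing 0.2% disodium citrate and 1% BSA.
2. I will give each confluent well about 440 µL of fresh medium.
3. I will assign 0, 1, 1.5, 2, 2.5 and 3.5 mM EGTA to each of three arms: buffer, platelets and 20 ng/mL TGF-β.
4. I will add EGTA at the last moment. Its volume is target concentration × final volume ÷ stock concentration, so 2 mM in 480 µL takes 9.6 µL of 100 mM stock.
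5. I will immediately add platelets to about 2 × 10⁷/mL, or the control treatment.
6. I will rinse and collect RNA at 18–20 hours, as five hours would be too soon for vimentin. Protein wells will get two volumes of fresh medium at 24 hours and be lysed on day three.
7. I will pick the strongest platelet response among doses that leave attachment and both control arms undisturbed.
8. At that dose, I will test TGF-β dependence with a 30-minute pretreatment of 5 µM SB431542.

I also need to inspect starting vimentin, since a high baseline shrinks fold changes. Persistent E-cadherin will not count as failure.

The evidence for EGTA is slim, and early activation is only the likely explanation. My zero-dose wells will show whether it helps here. If we switch medium, I must titrate again.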